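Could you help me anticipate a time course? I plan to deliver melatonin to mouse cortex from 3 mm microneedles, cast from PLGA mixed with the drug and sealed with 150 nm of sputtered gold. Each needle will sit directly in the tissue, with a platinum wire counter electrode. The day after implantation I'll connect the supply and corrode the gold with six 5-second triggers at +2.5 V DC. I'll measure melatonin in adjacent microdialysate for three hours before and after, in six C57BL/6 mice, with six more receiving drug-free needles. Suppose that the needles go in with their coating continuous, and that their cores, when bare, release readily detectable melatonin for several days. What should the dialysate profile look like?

Let's start with where gold gating comes from: thin membranes over drug reservoirs in silicon chips. Those rely on a stable support, chloride to dissolve the gold, and a payload that escapes quickly once exposed. We have the chloride, but PLGA is both our support and our reservoir.

First, will the seal last overnight? Wet PLGA swells and softens, which could crack the film. But water has to get in through defects first, and we start with a continuous coat and wait only a day, short compared with typical PLGA erosion. To erase the trigger response, leakage would have to approach release from a stripped needle. A small leak is more likely, and our three-hour baseline will show it. C57BL/6 mice make very little melatonin, so they will hardly obscure it.

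Next, can we remove enough gold? Dissolving 150 nm takes roughly 0.4 coulombs per square centimetre, or about 15 milliamps per square centimetre over our 30 seconds. That is plausible at 2.5 V in tissue fluid. Because PLGA insulates, patches may lose electrical contact and remain, but we only need to expose a good part of the core.

Finally, will six triggers give six pulses? Each removes gold permanently, and the exposed matrix keeps releasing for days, so nothing shuts off between them. Diffusion through tissue and collection over roughly 10 to 20 minutes will also blur closely spaced steps.

So we should draw a low, fairly flat baseline, followed by a rise within the first few fractions after triggering, allowing for tubing delay. Melatonin should approach a plateau or broad peak over tens of minutes to an hour or so, then remain elevated through the three hours, perhaps sagging as surface drug is depleted. We expect one sustained rise without six separate spikes, while the drug-free group stays near the detection limit.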